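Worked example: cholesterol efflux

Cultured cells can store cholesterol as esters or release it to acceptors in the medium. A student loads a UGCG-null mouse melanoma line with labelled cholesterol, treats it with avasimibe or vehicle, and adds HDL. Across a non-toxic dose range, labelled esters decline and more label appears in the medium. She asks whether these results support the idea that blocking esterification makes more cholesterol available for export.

Avasimibe results need extra care in cells that make glucosylceramide. The drug can suppress glucosylceramide synthase, at least in activated human CD4+ T cells, and the resulting sphingolipid changes can be mistaken for consequences of SOAT inhibition. In such cells one measures hexosylceramide and ceramide and compares pactimibe with eliglustat.

UGCG, however, is the gene for that synthase. The student's cells lack the enzyme in both treatment groups, leaving none for avasimibe to suppress. An eliglustat arm would have no target, and the standard analysis applies.

For each well, calculate percentage efflux as 100 × medium label / (medium label + cell label). Subtract the value from matching wells without HDL. Express esterification as the fraction of cellular label found in esters, then plot both quantities against dose for independent experiments. Efflux that rises over the same range in which esterification falls supports her interpretation. She can report it as pharmacological evidence that esterification limits export in this line, with the ordinary qualification that it rests on one inhibitor.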